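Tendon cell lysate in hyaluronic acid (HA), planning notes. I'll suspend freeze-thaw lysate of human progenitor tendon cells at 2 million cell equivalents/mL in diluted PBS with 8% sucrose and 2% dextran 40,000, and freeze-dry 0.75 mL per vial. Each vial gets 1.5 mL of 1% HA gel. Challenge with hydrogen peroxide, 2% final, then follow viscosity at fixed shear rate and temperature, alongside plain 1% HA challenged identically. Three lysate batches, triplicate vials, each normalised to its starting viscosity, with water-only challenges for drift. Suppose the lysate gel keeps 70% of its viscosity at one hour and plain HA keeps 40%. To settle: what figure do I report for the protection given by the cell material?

The comparison measures everything the vial adds to the gel. Each vial contains 60 mg of sucrose and 15 mg of dextran, giving about 4% (117 mM) and 1% after reconstitution. The 1.5 million cell equivalents supply roughly a few tenths of a milligram of protein.

Peroxide cleaves HA largely through hydroxyl radicals generated by trace metals, and sugars scavenge these radicals readily. To matter, the excipients need only compete comparably with HA. At 1%, HA provides about 25 mM disaccharide units, so sucrose alone outnumbers it nearly fivefold, with broadly similar reactivity. That could account for the entire difference. Lysate catalase might add real protection, but this design cannot separate the two. Neither normalisation nor water-only challenges correct for scavenging.

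No figure can therefore be assigned to the cell material yet. The 30 percentage point advantage, a halving of viscosity loss, belongs to the whole formulation, and much of it probably comes from the sugars. Freeze-dry cell-free vials with identical PBS, sucrose and dextran, then reconstitute and challenge them identically. The figure to report is 70% minus that placebo's drift-corrected retention: a placebo retaining 65%, for example, would leave five percentage points for the cell material.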